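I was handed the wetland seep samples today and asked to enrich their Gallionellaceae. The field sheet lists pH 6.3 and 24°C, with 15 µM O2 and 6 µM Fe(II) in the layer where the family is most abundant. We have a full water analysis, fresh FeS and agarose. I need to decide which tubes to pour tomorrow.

I should pour ordinary semisolid gradient tubes over FeS. Their growth bands offer a few tens of micromolar oxygen at most and several micromolar Fe(II). That becomes a problem for mats living with much more of both. Liquid alone would then drop the cells onto nearly anoxic FeS, so I would need a bare agarose shelf beside a slanted plug. But this population lives at 15 µM O2 and 6 µM Fe(II), which the usual band already provides. I will inoculate as normal and harvest the bands.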